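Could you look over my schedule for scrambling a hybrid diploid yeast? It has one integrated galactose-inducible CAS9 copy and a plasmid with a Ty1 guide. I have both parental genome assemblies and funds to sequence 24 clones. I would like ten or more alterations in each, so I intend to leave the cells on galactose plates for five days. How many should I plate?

Five days is unlikely to get you ten. Plan on about three alterations per clone, excluding aneuploidy, which a few hours will also give you. Cells that keep cutting mostly die. The survivors have usually lost CAS9, probably because an early round of damage removed it, leaving them with a few changes and no means of making more.

1. Induce for two to four hours, then move to glucose. Most cells should live. If you stay with five days, plate roughly a thousand times more cells for a similar harvest.
2. Remove the guide plasmid, since expression leaks on glucose.
3. Genotype CAS9 and keep the negative clones. After long induction, list the event that removed the gene separately, because you selected for it.
4. Sequence a few clones first. Score a paired terminal deletion and duplication as one candidate rearrangement, and confirm it with long reads.

The estimate of three rests on limited evidence, so let that pilot set your expectations. Repeated pulses are untested, and you would need to measure whether they bring you closer to ten.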